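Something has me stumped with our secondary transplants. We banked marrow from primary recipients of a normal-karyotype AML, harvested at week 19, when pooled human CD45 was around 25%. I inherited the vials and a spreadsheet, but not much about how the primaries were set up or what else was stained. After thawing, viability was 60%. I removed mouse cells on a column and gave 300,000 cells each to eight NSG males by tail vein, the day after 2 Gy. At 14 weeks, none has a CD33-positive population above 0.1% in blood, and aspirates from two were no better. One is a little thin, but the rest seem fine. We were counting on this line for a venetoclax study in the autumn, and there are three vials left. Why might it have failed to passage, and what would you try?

My best bet is that the primary graft was mostly not leukemia. Human CD45 alone also counts T cells and normal or preleukemic progeny, which rarely give myeloid secondary grafts. Alternatively, it is real AML, but underdosed or slow.

Before thawing more, stain blood for human CD45, CD3, CD19 and CD33, starting with the thin mouse, which could have graft-versus-host disease. Keep the healthy ones to 24 weeks.

Then run that panel on one vial and test for the patient's mutations, ideally NPM1 or FLT3-ITD, since DNMT3A alone could be preleukemic. If it is AML, deplete any T cells, skip the mouse depletion, and inject about a million viable human cells intrafemorally, preferably into female NSGS mice. Otherwise, return to CD3-depleted patient material. Either way, secure an established PDX for autumn now.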